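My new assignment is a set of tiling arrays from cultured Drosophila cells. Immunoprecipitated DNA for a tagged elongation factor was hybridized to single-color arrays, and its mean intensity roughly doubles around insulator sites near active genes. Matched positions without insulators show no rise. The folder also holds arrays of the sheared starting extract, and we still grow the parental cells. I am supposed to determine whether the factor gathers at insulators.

Arrays inherit uneven chromatin recovery just as sequencing does, so input alone could produce this doubling despite level controls. I will profile the starting extract at insulators and matched positions, then test whether log2(ChIP/input) differs between the pairs. If it does not, I have no detectable enrichment beyond input. If insulators score higher, I will check whether their input dips. Because active genes can exceed input without the target, I will claim occupancy only if the same antibody gives no enrichment in untagged parental cells, or an independent assay confirms binding.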